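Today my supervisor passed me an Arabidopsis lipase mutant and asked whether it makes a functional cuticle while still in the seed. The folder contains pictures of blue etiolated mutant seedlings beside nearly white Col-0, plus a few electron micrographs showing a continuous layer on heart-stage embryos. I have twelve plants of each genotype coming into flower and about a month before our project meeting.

Neither set of pictures settles this. The seedlings might have become leaky after germination, and an unbroken layer can still let dye through. I need to test embryos directly.

Matching the heart-stage micrographs is tempting, but Col-0 would stain too, since exclusion only begins around mid torpedo. I want embryos at full size that have not started drying. I'll mark newly opened flowers, find that age by staining successive Col-0 stages, then harvest both genotypes together and make sure the mutant is equally advanced.

After dissection, only unharmed embryos go into baskets. I'll give them a minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 and five generous tap-water rinses, then photograph them with undyed controls. I'll score number and area stained across many embryos, malformed ones separately, as a defect might show in only half.

If Col-0 turns blue, I'll question my staging and forceps work. If only the mutant does, I can argue for an embryonic defect. If neither does, I'll report that the leak probably develops later.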